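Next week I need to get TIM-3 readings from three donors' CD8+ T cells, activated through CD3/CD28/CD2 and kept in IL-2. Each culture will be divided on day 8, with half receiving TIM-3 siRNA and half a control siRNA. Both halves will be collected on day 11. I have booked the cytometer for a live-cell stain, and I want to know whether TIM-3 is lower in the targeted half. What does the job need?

My first thought is that these are the cells in which surface TIM-3 can mislead. From day 4 to day 14 it drops, even as 18S-normalized message and actin-normalized protein go up, and the older cells hold more of their TIM-3 internally. If I were asking how expression changes with culture age, I would need an immunoblot of equal cell numbers beside the stain.

But my two samples are the same age. I am comparing TIM-3 siRNA with control siRNA, and surface staining gives the right direction for that comparison in these effectors. The cytometer booking covers it.

Here is the order of work.

1. I will harvest both halves of each culture together, count them and put the same number of cells in each tube, setting some aside for staining controls.
2. I will add a viability dye, since transfection can kill cells and dead cells bind antibody nonspecifically.
3. I will stain with PE-conjugated F38-2E2, using 5 µL per test for 30 minutes on ice in the dark, and then wash in cold buffer.
4. I will acquire all tubes with the same settings and gate on live single cells. A tube lacking only the TIM-3 antibody will give me the background.
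5. I will subtract that background from each median PE intensity, then divide the targeted value by the control value from the same donor.
6. I will plot the three ratios individually. Values consistently below one will tell me that the siRNA has lowered TIM-3.

The axis will read "surface TIM-3 relative to control siRNA", since that is the quantity I will have measured. I'm going ahead with flow alone on day 11.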